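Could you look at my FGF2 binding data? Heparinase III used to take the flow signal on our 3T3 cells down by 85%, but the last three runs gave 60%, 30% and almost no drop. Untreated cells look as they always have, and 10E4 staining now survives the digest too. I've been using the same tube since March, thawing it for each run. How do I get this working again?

Your heparinase III has almost certainly lost activity through repeated thawing, so replace the tube. The steady decline fits, and surviving 10E4 staining shows that the heparan sulfate is no longer being removed.

With the new vial:

- Reconstitute it on ice as the supplier directs, with about 0.1% BSA as carrier if compatible, and store single-use aliquots at -80°C.
- Start with the conditions that used to work. A typical digest is 5 to 10 mIU/mL for an hour at 37°C in serum-free medium containing calcium.
- Check the units if you change supplier, since one international unit is about 600 Sigma units.

Before a full experiment, compare mock, old enzyme and new enzyme on the same cells, reading both 10E4 and FGF2 binding. The new enzyme should remove most of the 10E4 signal and restore your roughly 85% drop.

If it fails too, make fresh digestion buffer and check that the pH is 7 to 7.5. You can test activity without cells by following the rise in absorbance at 232 nm with heparan sulfate as substrate. Keep cells cold after digestion, since surface heparan sulfate returns within hours at 37°C.

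Record the last three runs as failed digests and repeat them, and keep a 10E4 sample in every run to catch any decline early.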